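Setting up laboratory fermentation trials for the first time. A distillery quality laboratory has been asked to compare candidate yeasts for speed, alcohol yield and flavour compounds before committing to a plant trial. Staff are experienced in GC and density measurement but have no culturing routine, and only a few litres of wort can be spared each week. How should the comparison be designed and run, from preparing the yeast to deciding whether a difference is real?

Compare three candidates with your current yeast in triplicate, using 200 mL of one wort batch in sanitised 500 mL airlocked bottles (2.4 L weekly).

Avoid culturing by using dried yeasts, rehydrated as directed and pitched at plant rate, typically 0.5 to 1 g/L. Randomise bottles in a water bath at plant temperature, adding an unpitched one to reveal background fermentation.

Dry and weigh bottles three times daily for speed. At your normal fermentation time, measure gravity, alcohol by distillation and density, and congeners by GC.

Repeat over three weeks, analysing weekly means by ANOVA with week as a block. Advance a yeast whose advantage recurs, has a confidence interval excluding zero and exceeds a worthwhile margin agreed beforehand. Nose its bench distillate blind before committing.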